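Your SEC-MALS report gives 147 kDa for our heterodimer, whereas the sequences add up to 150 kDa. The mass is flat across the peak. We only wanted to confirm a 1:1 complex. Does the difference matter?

No, the difference does not matter. Your measured mass is 2% below the sequence mass, comfortably within the roughly 5% accuracy typical of SEC-MALS. Small uncertainties in detector calibration and the assumed refractive index increment easily account for it.

The flat mass across the peak indicates a uniform species with no appreciable dissociation during the run, so the result supports a 1:1 complex. If the subunits are similar in size, a homodimer could have much the same mass, in which case confirm that both are present in the peak by SDS-PAGE or mass spectrometry.

There is no need to repeat the run. You can report it as "147 kDa by SEC-MALS, consistent with a 1:1 heterodimer (calculated mass 150 kDa)."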